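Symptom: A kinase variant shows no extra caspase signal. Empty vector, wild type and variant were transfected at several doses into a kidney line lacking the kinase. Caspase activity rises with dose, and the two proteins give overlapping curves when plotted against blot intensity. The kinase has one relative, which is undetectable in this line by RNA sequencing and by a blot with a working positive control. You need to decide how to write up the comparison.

Caspase signals in this assay come from transfection stress plus the effects of the added protein, acting alongside whatever the host already makes. When the host makes plenty of a redundant paralog, added wild type can raise their joint activity enough to kill. A variant with its own toxicity then looks no worse, and paralog knockdown may separate them.

Here the only relative is undetectable as both RNA and protein. There is nothing to deplete, so analyze the experiment you have.

1. Divide each caspase reading by that of empty vector at the same DNA dose in the same experiment.
2. Compare variant and wild type at matched protein levels, giving most attention to readings below the assay's ceiling.
3. Estimate the difference and its confidence interval across independent transfections.
4. Check that a viability readout agrees.

If the interval excludes a meaningful difference, report no excess variant toxicity in this line over the expression range tested. Whether the variant causes disease through another mechanism remains a separate question.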